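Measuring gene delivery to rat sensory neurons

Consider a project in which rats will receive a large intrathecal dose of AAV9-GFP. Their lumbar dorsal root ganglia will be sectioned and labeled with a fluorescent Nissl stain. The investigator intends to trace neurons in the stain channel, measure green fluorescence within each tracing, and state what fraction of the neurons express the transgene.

In mice given high-dose intrathecal AAV9-GFP, some intensely green sensory neurons lack Nissl staining and escape tracing, while some neurons are replaced by satellite cell nodules. Whether rats respond similarly is not established, so trace on Nissl but treat the fraction as possibly low. In unsaturated images of the brightest ganglia, add nucleated GFP-positive, Nissl-negative neurons to both numerator and denominator. Separately, score hematoxylin and eosin sections blind for infiltrates and nodules; if these appear, report a percentage of surviving neurons. Retain the Nissl-only count when the added cells leave the conclusion unchanged.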